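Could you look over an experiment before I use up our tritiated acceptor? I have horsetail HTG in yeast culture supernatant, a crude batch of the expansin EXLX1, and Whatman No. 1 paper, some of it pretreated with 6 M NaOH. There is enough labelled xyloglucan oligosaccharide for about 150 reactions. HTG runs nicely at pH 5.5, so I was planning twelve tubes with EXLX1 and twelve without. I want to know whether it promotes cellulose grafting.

Spread your tubes over several pH values. At 5.5, HTG's optimum, you may see nothing however well you replicate. Expect the largest stimulation around 4.5 and a moderate one at 6–6.8, although the evidence is slim and your batches could differ.

Cross pH 4.5, 5.5, 6.0 and 6.8 with both papers, with and without EXLX1, in triplicate. That takes 48 tubes, plus inactivated-HTG blanks. Check the pH of scaled-up unlabelled mixtures, because your supernatant may shift it.

Wet 20 mg of paper with 20 µL holding 0.4 µg EXLX1 or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% BSA. Incubate at 22°C, using a 24-hour pilot to pick a duration that is linear at every pH.

Stop with formic acid. Wearing a face shield and using alkali-resistant vessels, wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. Rinse overnight, dry and count.

Give blank-corrected ratios and differences for each pH, and spend the leftover label on dose and excess-BSA controls where EXLX1 helps.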